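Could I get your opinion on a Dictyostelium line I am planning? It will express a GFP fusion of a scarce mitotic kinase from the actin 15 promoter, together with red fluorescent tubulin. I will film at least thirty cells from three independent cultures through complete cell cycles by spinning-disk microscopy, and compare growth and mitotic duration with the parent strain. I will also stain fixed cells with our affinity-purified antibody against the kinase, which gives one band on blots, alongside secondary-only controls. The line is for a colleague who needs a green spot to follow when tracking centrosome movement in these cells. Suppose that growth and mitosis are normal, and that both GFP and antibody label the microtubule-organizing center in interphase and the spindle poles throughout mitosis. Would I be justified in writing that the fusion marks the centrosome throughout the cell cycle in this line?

The actin 15 promoter will probably make far more fusion protein than the cell makes of a scarce kinase. That could fill the normal binding sites, raise the cytoplasmic background and put the protein in places the native kinase rarely visits. Your antibody would not settle that last point in this line, because it recognizes the fusion as well. But your sentence concerns where the fusion is, and your colleague only needs a dependable spot. If you see that spot clearly throughout the cycle, the background is evidently tolerable.

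Could the spot be something else? An aggregate of overexpressed protein would not be expected to sit at the focus of the microtubules, become two spots and occupy both spindle poles in cell after cell. Dictyostelium centromeres cluster near the centrosome in interphase, but they move onto the spindle during mitosis, whereas your label stays at the poles. In this organism, the interphase organizing center and the poles are the centrosome in its successive forms, so the red tubulin provides the right reference. Red protein also contributes little to a normal GFP channel, and any leakage would show the microtubules along with the spot.

Extra kinase might disturb the very structure your colleague wants to follow, for example by delaying division or producing additional centrosomes. Normal growth and mitotic duration argue against any serious disturbance, and extra organizing centers would be visible in your films. Subtle effects remain possible, as with any tagged line, but nothing here points to one. Filming whole cycles in thirty cells from three cultures also covers the chance that the label disappears at some stage, while live imaging excludes a fixation artefact.

So yes, on those results you could confidently write that the fusion marks the centrosome throughout the cell cycle in this line. Keep the wording about the fusion, since the native kinase's distribution at its normal abundance is a separate question. I would build the line as planned and hand it over without a promoter change or further controls.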